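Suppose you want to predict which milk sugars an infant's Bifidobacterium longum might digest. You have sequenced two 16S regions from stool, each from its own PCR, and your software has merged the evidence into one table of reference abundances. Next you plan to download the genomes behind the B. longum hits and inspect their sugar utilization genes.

Some of those genomes may not belong. The software fits counts, so it can explain lopsided amplification or misread bases by recruiting extra references, whose genes then enter your prediction. One region alone quite often gives a tighter answer.

So fit the community three ways, with settings unchanged: each region, then both. Spread every B. longum group's frequency evenly over its members, and convert to within-species proportions, p. Compare and report exp(−Σ p ln p). Start from the lowest-scoring run's genomes, remembering that a shorter list still needs verifying.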